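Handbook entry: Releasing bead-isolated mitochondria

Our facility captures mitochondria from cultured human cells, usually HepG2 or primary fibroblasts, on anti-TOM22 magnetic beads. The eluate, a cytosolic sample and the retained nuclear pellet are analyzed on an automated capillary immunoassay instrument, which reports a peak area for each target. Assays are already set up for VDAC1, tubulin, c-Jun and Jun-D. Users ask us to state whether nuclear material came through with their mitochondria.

1. Set up a histone H3 assay and base the nuclear verdict on it. H3 follows chromatin, whereas c-Jun and Jun-D also sit within mitochondria in some cells, HepG2 included. The beads capture that pool with the organelle, so even a flawless isolation can give Jun peaks.
2. Choose a separation range that covers small proteins, because H3 could otherwise be missed.
3. Run all fractions at the same protein concentration and require a large H3 peak from the nuclear pellet. A flat eluate trace means something only when the assay works.
4. Release eluates with enriched VDAC1, low tubulin and H3 at or barely above baseline. Apply no Jun cutoff or correction, since the mitochondrial share of these proteins is unknown.
5. If H3 is evident, repeat with gentler lysis or another slow spin before capture, to limit chromatin carryover.
6. Mark older runs with Jun peaks but no H3 measurement as unresolved, because they cannot distinguish residence from contamination.
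7. State on the report that other organelles were not assessed, as this panel cannot detect them.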